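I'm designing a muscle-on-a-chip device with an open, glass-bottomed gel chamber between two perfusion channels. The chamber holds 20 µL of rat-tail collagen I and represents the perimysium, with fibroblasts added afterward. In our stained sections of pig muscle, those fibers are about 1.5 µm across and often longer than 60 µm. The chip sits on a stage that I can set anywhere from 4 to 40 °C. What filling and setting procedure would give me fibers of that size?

Set the stage to 37 °C and add 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy. Such heavy crowding builds perimysium-sized bundles, which chilling to 4 °C is unlikely to equal. Avoid substituting longer PEG chains, which give smaller fibers at equal occupancy, possibly through viscosity.

The dose in mg/mL is occupancy × M / (2.52 × R³), or about 200 for an occupancy of 1, 8000 g/mol and a 2.5 nm hydrodynamic radius. That radius is approximate, so try neighboring doses too.

Blend 400 mg/mL PEG in PBS 1:1 with collagen at 2.25 mg/mL and pH 7.5. Load promptly, keep the chip humid for an hour, and flush twice with PBS before seeding.

Support for this comes from only one laboratory, so take confocal reflectance images inside your chamber and analyze gel and muscle with identical ridge detection, using fields much wider than 60 µm. Check alignment separately. Fill control chips using 400 Da PEG at equal osmotic pressure, and measure stiffness, because your fibroblasts will also feel the bundled gel's greater rigidity.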